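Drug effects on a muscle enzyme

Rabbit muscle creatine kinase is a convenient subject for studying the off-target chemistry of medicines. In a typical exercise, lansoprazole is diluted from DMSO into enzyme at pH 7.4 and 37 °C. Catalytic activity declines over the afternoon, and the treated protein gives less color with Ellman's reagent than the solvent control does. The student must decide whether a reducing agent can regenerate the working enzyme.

Begin with the drug's pH history. The disulfide familiar from stomach pharmacology comes from acid-activated drug. At neutral pH, unactivated drug can instead leave cysteine adducts that survive dithiothreitol (DTT), probably thioethers at benzimidazole carbon 2. Assuming a disulfide can therefore predict full recovery where none occurs.

Withdraw aliquots at about 75%, 50% and 20% residual activity, bring each to 5 mM DTT, and follow them beside a DTT-free reaction. Only a rise demonstrates reversal. A plateau shows that DTT has quenched the remaining drug.

Also count thiols before and after 15 minutes of reduction. Centrifuge, desalt, remeasure protein, and apply Ellman's reagent in SDS. With a 1 cm path, thiols per monomer = ΔA412/(13,600 × molar monomer concentration).

Recovery of both thiols and activity suggests a disulfide, recovery of thiols alone suggests lasting damage, and recovery of neither suggests a resistant adduct. Evidence for such adducts is narrow and their structure is tentative, so test each enzyme individually, and repeat the reduction in denaturant to check for a buried disulfide.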